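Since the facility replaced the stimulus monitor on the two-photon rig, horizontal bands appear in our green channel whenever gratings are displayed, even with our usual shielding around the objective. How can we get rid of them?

My best bet is that the new monitor pulses its LED backlight to control brightness. A little light gets past most shielding, and raster scanning turns that flicker into horizontal bands. Set the brightness to 100%, which often stops the pulsing, and turn off strobing, motion blur reduction, dynamic contrast and eco modes. Then restore your old luminance with neutral density film over the screen.

To confirm, record with the laser shutter closed and the PMTs at their usual gain while gratings play, then repeat with the screen covered by something opaque. If covering it removes the bands, the cause is light. In that case, try a static white screen. Bands that persist indicate backlight flicker, while bands that appear only with gratings and follow their temporal frequency indicate leakage of the stimulus itself.

The new screen may also emit more within your green filter's passband. Reseal the cone to the headplate with black putty and cover gaps around the detector housing. If the experiment allows, display only blue through a blue gel that blocks that passband. Check with an animal in place, since light can also travel through the eye and tissue.

If the bands survive covering the screen, it's electrical pickup. Move the monitor's power supply and video cable away from the PMT leads and preamplifier, and try a different outlet and cable, keeping all protective earths connected.

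For stubborn light leakage, the fallback on a resonant rig is to gate the backlight from the line clock so that it lights only during scanner turnarounds. Ask the facility now whether the old monitor was wired that way, because the circuit may have left with it. Otherwise, request a flicker-free monitor with DC dimming.

Afterward, remeasure luminance and gamma, and check sessions recorded since the swap. Stimulus-locked leakage can pass for a visual response, though subtracting a per-line background estimated from dark regions may rescue those data.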